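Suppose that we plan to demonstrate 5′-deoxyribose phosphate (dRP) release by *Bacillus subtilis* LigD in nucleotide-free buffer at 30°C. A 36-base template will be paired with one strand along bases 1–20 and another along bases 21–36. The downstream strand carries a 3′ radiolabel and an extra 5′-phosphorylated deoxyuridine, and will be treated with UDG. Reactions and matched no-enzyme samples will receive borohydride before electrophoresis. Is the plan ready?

Spontaneous loss of the fragile dRP is the obvious concern, but borohydride stabilises it and the no-enzyme samples measure the background.

Less obviously, one repair step is being tested without its predecessors. Simplification can remove helpful neighbours, as when trimming sugar-chain tips from an antitrypsin variant abolishes a remaining fucose's benefit to protease binding. For that to happen, however, something supportive must actually be missing. On DNA cut by UDG and APE1, something is: a one-nucleotide gap remains, and LigD appears inactive until it is filled, probably because the ends must abut.

Now count the bases. The two strands cover all 36 positions, so there is no gap, and the extra deoxyuridine becomes a dRP dangling from a nick. LigD processes this structure without synthesis. Run the plan as written, starting with about 60 nM enzyme and 1 nM DNA for 30 minutes, and resolve the products by 20% urea-PAGE.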